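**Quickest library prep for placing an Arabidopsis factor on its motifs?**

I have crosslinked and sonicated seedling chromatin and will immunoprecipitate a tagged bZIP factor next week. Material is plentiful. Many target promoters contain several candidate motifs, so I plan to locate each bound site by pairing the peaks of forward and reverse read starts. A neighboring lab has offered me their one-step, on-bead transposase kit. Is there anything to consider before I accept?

**Best answer**

For this purpose, ligate your adapters. Peak pairing works because sonicated fragments span the crosslink, leaving forward 5′ ends on its left and reverse ends on its right. On-bead Tn5 tagmentation sounds as though it should cut closer, but it can put both strands' ends on both sides and favor longer fragments, which worsens resolution.

Keep your sonicated fragments short. Elute, reverse crosslinks, purify, end-repair, A-tail, attach adapters with T4 DNA ligase and index by PCR. Then estimate each site as (forward mode + reverse mode)/2.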